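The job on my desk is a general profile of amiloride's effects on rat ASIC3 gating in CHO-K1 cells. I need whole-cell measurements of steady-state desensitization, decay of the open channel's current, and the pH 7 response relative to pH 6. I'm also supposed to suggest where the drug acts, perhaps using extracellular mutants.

One holding potential won't cover all three. Slowed decay and relative potentiation are unaffected by voltage, but the acidic shift in steady-state desensitization all but disappears at +50 mV with sodium inside. Dependence on the pore is the likely reason, although I can't exclude a contribution from the sodium.

An extracellular mutant could lose the shift simply through altered gating, so that alone won't locate binding. I'll measure each effect, with and without amiloride, at −70 and +50 mV, keeping calcium and pipette solution identical, before I propose any site.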